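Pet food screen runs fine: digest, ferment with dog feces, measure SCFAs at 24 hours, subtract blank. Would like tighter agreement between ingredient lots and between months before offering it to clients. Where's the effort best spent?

Put most of the effort into the inoculum, which is usually the largest source of variation between months. Collect from five or more healthy dogs on a constant diet, with no antibiotics for about three months. Pool and homogenize the feces anaerobically within a couple of hours, add 10 to 15% glycerol, and store single-use aliquots at minus 80 °C. Thaw them identically each time. Glycerol ferments, so wash it out or keep it equal in all tubes. Freezing also shifts the community, so compare with fresh once, and overlap old and new pools for two or three runs. If frozen performs poorly, use fresh feces from a fixed panel of dogs.

Next, carry one large, frozen batch of reference ingredient through every digestion and fermentation. Beet pulp is a natural choice, with fructooligosaccharide added at fermentation as an activity check. Report results both in mmol/g and relative to the reference. Chart the reference and blank, set provisional limits after about ten runs, and repeat runs that fall outside three standard deviations.

For agreement between lots, work on sampling and digestion. Combine several subsamples, grind to the same size (0.5 to 1 mm), correct for moisture, and dose enzymes by activity. Keep the washing or dialysis fixed, because leftover starch can swamp the fiber signal. An ingredient's own acids may also survive this step and be counted as production, so check each lot just after inoculation. If it starts appreciably above the blank, subtract each tube's starting value, then the blank's change. Record residue yield, and run lots being compared side by side. Some differences will be real, and clients will want to see them.

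Before changing much, run three lots in triplicate on three separate days, including a stored digest and a frozen supernatant each time. Drift in the supernatant implicates the SCFA analysis, drift in the stored digest alone implicates fermentation, and drift only in fresh digests implicates digestion. As working targets, I'd aim for a total SCFA CV below 10% within runs and 15% between them. That exercise also gives you a first estimate of the smallest difference you can promise to detect.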